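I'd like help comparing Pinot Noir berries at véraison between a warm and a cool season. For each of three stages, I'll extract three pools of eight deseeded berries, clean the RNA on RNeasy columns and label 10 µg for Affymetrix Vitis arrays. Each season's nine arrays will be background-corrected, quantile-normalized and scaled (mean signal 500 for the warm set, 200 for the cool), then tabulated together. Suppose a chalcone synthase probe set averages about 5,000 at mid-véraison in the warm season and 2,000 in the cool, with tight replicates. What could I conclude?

At face value, chalcone synthase transcript is 2.5 times as abundant in the warm season, and it would be tempting to link that to flavonoid synthesis at véraison.

But could the measurement itself produce the difference? The usual array worries, such as probe affinity and cross-hybridization between chalcone synthase family members, matter mostly when comparing different probe sets. Here you have the same probe set and cultivar in both seasons. The scaling, however, does differ. You set the warm arrays to a mean of 500 and the cool arrays to 200, which builds a factor of 2.5 into the whole table. That is exactly the ratio you see. The warm signal of 5,000 is ten times its array mean, and so is the cool signal of 2,000. On a common target of 500, both would read about 5,000.

Tight replicates do not help, because every replicate within a season receives the same scaling. They would simply make the artefact look highly significant. Quantile normalization will not remove it either, since you do that separately for each season and before scaling. You should find that most probe sets, including housekeeping genes, look about 2.5 times higher in the warm set.

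Go back to the CEL files and process all eighteen arrays together, for example with RMA, then compare seasons at matched stages. No new hybridizations are needed. If you can, randomize the seasons across extraction and labelling batches too. Comparisons between stages within one season are unaffected by the mismatched targets.

The apparent warm-season increase therefore does not stand. These numbers indicate that this chalcone synthase transcript has about the same relative abundance at mid-véraison in both seasons, and the 2.5-fold gap is accounted for by your scaling.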